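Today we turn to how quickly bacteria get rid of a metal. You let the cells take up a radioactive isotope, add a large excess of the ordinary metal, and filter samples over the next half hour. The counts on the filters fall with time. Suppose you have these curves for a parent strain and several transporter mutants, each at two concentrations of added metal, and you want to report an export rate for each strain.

You might trust the stronger chase, since it competes better with tracer uptake. But the cells also absorb that metal. Once influx outruns export, the surplus can inhibit them and dilute the tracer waiting for exporters. A tenfold stronger chase can then give slower label loss.

So first measure the concentration that halves growth, the IC50, for every strain. Deleting exporters can lower it over a hundredfold. Start near a tenth of that value, keeping a large excess over tracer, and try several doses.

Next, measure total cellular metal by ICP-MS before and after each chase, because your counter cannot see unlabeled atoms. Fit C(t) = C0 × exp(−kt), and compare k and the fraction retained alongside an unchased control. If label loss slows while total metal soars, use a lower dose. You have not shown that total export fell, since tracer flux is total flux times the labeled fraction of the exportable pool.

The evidence for this slowdown is narrow, and strains with ample export capacity may escape it. Your dose series will tell you.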